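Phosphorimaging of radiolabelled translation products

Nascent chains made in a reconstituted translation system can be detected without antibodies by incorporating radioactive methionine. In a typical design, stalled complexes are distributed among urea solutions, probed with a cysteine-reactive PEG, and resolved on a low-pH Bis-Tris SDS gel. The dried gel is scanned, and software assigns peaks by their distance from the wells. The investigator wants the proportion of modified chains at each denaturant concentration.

Automatic peak matching assumes that a species travels the same distance in every lane. Peptidyl-tRNA can break this rule, because previous exposure to intermediate urea can increase its mobility even in SDS. The change occurs in the gel, so it affects a phosphorimage just as it would a blot. Software may truncate the displaced peak or list it as a new product, inviting a false diagnosis of proteolysis or a conformational change in the protein.

To set the integration windows, scan a reference titration from which the PEG reagent has been omitted. Include a portion of each sample treated with RNase A after its urea incubation. Overlay the lane profiles. If the untreated peaks wander but the digested peaks coincide at the free-chain distance, the variation depends on tRNA. Digested peaks that still disagree call for checks of the digestion, protein integrity and gel.

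Then switch off fixed-distance matching and centre the windows separately for each lane. Provided the peaks remain resolved, divide modified counts by the sum of modified and unmodified counts. Published support is limited to one protein system, so let the reference gel define the affected concentrations.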